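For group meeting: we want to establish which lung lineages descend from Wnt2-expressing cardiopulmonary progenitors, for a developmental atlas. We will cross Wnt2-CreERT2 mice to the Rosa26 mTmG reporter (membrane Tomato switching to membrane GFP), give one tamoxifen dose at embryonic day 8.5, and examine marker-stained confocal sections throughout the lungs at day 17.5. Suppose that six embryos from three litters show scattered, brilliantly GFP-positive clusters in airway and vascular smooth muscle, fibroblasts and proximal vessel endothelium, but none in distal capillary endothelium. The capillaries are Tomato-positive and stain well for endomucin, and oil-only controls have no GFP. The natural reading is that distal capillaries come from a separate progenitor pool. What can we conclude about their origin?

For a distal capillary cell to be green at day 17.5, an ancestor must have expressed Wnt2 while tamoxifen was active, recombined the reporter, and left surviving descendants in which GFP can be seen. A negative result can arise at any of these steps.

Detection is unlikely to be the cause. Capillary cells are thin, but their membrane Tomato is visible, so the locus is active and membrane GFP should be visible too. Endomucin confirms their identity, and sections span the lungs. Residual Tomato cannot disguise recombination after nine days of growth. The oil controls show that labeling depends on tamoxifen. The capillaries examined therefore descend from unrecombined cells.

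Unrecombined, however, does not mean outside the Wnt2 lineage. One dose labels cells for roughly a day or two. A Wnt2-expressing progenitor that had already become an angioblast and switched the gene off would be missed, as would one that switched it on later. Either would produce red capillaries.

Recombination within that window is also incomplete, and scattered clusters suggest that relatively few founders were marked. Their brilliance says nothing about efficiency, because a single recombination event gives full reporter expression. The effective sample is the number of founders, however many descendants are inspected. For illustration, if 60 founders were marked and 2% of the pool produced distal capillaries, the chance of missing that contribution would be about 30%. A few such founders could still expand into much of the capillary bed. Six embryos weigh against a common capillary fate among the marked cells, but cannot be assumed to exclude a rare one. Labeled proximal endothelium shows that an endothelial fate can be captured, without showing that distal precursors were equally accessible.

What remains unexplained is why so few founders switched. Dose and driver are only part of the reaction, since the reporter supplies the substrate, and different floxed cassettes need not respond equally to scarce Cre. If mTmG is the bottleneck, the list of fates partly reflects the allele we chose. Changing only the reporter would test that.

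Nothing in the stated results predicts the better allele or the size of the gap. That knowledge comes from a limited set of experimental results, in which mTmG tends to respond poorly to one Wnt2-CreERT2 pulse and R26R-EYFP commonly labels an order of magnitude more cells, distal endothelium among them. Why they differ has not been established.

The next step is to breed driver mice to EYFP/mTmG partners and dose at day 8.5 as before, so that siblings with different reporters share one tamoxifen exposure. EYFP is dim, so it should be amplified with anti-GFP before counting labeled cells and scoring them for endomucin in the distal lung. More clusters, now including capillaries, would identify the present result as a false negative.

The conclusion for group meeting is that distal capillaries may well descend from Wnt2-expressing progenitors, and their lack of mTmG labeling does not justify giving them another source.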